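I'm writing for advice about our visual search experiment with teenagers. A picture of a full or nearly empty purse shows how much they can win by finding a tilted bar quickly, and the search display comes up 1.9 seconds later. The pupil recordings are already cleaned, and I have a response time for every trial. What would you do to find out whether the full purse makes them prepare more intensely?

Most people would begin by averaging pupil size at the end of the wait and subtracting its level before the purse. That can come out flat despite a real difference in preparation. Effort seems to build only as the display approaches, leaving the slow pupil little time to enlarge. Its speed of enlargement gives an earlier signal, so measure that.

Pool both purses and locate the beginning of the final ramp, likely about 700 ms ahead of the display. Lock that in as your start. Finish 300 ms after display onset, which is still ahead of the cognitive response to searching, or at 200 ms if the display might trigger a light reflex.

Within that span, run a least-squares regression of pupil size on time in seconds for each teenager's average trace for each purse. Compare the two time coefficients with a paired test. A larger coefficient for the full purse suggests greater preparation, especially if steeper ramps accompany quicker searches, though excitement about winning could contribute.

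This span is not well established, so inspect the ramps for straightness, try slightly different edges, and report size as well.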